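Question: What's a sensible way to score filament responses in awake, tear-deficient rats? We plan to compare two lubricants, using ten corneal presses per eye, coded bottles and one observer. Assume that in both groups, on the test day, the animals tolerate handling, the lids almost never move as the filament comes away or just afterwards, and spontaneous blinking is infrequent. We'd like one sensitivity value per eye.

Best answer: One value per eye could lump together reactions to different parts of the touch, letting an increase in one mask a decrease in another. A week after lacrimal gland removal, for instance, frequent release blinks can make rats seem hypersensitive even though they blink less during pressure.

But a second response can only distort the total if there is an appreciable amount of it. Under your conditions, withdrawal produces almost nothing in either group, so the overall count and the pressure count will be practically identical.

Use the ordinary tally. Keep force and hold time consistent, mark each application as blink or no blink, and compare lubricants on the percentage of positive applications per eye.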